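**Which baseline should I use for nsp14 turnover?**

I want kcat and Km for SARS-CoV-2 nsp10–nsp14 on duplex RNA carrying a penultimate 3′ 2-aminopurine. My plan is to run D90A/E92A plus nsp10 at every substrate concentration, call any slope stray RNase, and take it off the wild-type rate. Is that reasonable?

**Best answer:** You might subtract real activity. This mutant produces slow, nsp10-dependent fluorescence in at least one lab's hands, though findings vary and FRET and gel assays elsewhere detect none.

Check yours by assaying separately purified mutant and nsp10 individually, then combined, beside wild-type complex and an enzyme-free well. Match concentrations and keep reading long after wild type levels off. Ordinary RNase should act without a partner. If both proteins are required, remake the mutant on equipment untouched by wild type before crediting it, since carryover also needs nsp10. Calculate turnover against enzyme-free wells at each substrate concentration.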